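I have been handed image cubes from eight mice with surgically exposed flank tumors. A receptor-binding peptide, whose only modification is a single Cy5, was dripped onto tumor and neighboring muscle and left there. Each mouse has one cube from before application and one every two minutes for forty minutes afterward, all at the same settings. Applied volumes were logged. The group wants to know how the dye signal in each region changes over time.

My first decision is how many dye spectra the library needs. Nothing was rinsed, so everything applied can contribute light. With a quenched, enzyme-activated probe, that would call for care, because intact probe still glows and its spectrum can differ from that of activated probe. A single dye reference would then count much of that glow as activation, and I would need separate references from freshly treated skin and fully activated tumor.

This peptide, though, carries one Cy5 and nothing else. It has no quencher and no activation step, so there are no intact and activated forms to separate. All its fluorescence belongs in the quantity I was asked for. The usual single dye spectrum is right, and I will proceed as follows.

1. I will take each mouse's autofluorescence spectrum from its pre-application cube, and the stage spectrum from a bare area of that cube.
2. I will sample a bright, unsaturated patch of treated tissue and subtract its matching autofluorescence to get the dye reference.
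3. I will fix this library and fit every cube with nonnegative weights, using I(λ,t) = d(t)·Dye(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ).
4. I will sum the dye component over each treated region and subtract its pre-application value.
5. I will divide by treated area, and by applied volume if the log shows that it varied.
6. I will inspect the residuals, confirm that untreated tissue stays near zero in the dye channel, and plot tumor and muscle against time for each mouse.

I will label the curves as total peptide fluorescence, since bound and free peptide both contribute. If liquid drains from a region and its curve falls, that is a real loss of dye, which is part of what the group wants to see.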